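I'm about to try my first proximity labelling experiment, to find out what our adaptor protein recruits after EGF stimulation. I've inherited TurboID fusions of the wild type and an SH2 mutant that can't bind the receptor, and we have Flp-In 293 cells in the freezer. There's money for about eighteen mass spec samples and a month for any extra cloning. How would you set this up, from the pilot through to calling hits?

I'd spend the eighteen samples on wild type, SH2 mutant and cytosolic TurboID alone, each with and without EGF, in three independent replicates. Use the month to clone that control and start stable pools. Check whether your cells are T-REx, since you need that version for doxycycline control.

- Pilot by western and imaging. Aim for matched, near-endogenous expression, and confirm that only wild type is recruited to EGFR. If it isn't, move the tag to the other end.
- Starve for four hours or overnight, then add 100 ng/mL EGF with 50 or 500 µM biotin for 5, 10 and 20 minutes. Choose the shortest pulse giving EGF-dependent EGFR capture on streptavidin. If background is high, grow cells in dialysed serum.
- Start with one 15 cm dish per sample. Wash thoroughly in ice-cold PBS, since free biotin competes for beads, and lyse in RIPA. Wash the beads with RIPA, 1 M KCl, 0.1 M carbonate and 2 M urea, then follow your facility's detergent removal and digestion protocol.
- Analyse label-free intensities with limma. Call hits that rise at least twofold with EGF at 5% FDR, exceed TurboID alone, and respond more in wild type than mutant.

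Hits will include bystanders near the receptor, so test your favourites by co-IP and check whether adaptor knockdown prevents their recruitment.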